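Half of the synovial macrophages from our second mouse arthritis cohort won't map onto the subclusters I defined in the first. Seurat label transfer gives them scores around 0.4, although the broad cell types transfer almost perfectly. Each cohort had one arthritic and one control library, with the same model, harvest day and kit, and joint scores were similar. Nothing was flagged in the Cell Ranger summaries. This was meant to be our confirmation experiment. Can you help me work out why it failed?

Most likely the original subclusters divide a continuum too finely or partly reflect one library, so the biology may still replicate. Check whether uncertain cells split their scores between neighbouring subclusters. If so, merge those and transfer again.

If they instead group separately, check digestion stress (Fos, Jun, Hspa1a), then depth and ambient RNA (S100a8), which can pass Cell Ranger unflagged. Exclude stress genes, match depth or run SoupX accordingly. Also check each library for unrelated genes shifted across all cell types, such as Cmss1, Cdk8, Gm42418 and Malat1. These are probably artifacts, so drop them from the variable genes, recluster cohort one and transfer again. A clean, arthritis-specific group could be a real state missing from cohort one.

As a fallback, cluster each cohort independently and keep populations whose markers recur, such as Cx3cr1/Vsig4 lining, Lyve1 interstitial and Ccr2 infiltrating macrophages. With one library per condition per cohort, confirming abundance changes needs more replication, so hashtag at least four mice per group or use flow.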